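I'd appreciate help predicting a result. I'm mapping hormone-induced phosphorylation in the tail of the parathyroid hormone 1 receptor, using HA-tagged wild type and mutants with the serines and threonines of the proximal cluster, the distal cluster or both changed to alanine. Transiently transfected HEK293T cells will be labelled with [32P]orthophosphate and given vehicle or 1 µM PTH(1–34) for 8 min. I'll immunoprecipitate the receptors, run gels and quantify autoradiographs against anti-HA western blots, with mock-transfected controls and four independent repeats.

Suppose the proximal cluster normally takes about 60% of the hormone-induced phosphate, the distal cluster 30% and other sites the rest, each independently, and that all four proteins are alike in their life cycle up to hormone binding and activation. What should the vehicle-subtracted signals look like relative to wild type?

Subtracting the vehicle signal removes basal labelling and leaves the phosphate added in response to hormone. Because the sites are used independently, removing one cluster takes away its share without changing the others, so the losses simply add.

A mutant that reached the surface poorly would also give a weak signal, and the anti-HA blot would not fully correct for that, since it counts intracellular receptor too. However, you have specified that the four proteins behave alike up to binding and activation, which covers synthesis, folding and surface delivery. The same fraction of each will therefore meet the hormone, and dividing by the HA signal handles differences in transfection and immunoprecipitation recovery. At 1 µM, PTH(1–34) should essentially saturate all four, and eight minutes is enough for substantial phosphorylation.

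For each lane, subtract the background at the receptor's position using the mock control, and divide the ³²P signal by the HA signal. Then subtract that construct's vehicle value and express the result relative to wild type within the same experiment.

With wild type at 100%, expect about 40% for the proximal-cluster mutant, about 70% for the distal-cluster mutant and about 10% for the double mutant. That last signal represents the sites outside both clusters and, as a small difference between two measurements, will have the largest relative error across your four repeats.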